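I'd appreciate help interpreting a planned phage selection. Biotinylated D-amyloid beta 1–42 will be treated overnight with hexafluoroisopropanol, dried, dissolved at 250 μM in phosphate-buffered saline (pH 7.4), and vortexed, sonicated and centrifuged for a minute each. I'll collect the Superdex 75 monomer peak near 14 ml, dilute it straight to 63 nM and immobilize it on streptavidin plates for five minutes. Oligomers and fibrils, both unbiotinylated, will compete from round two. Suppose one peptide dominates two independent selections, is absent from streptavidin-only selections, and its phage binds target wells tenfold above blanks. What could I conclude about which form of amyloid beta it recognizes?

If I imagine this peptide later proving to be an aggregate binder, the step I would revisit is the passage from column to plate, because neither streptavidin-only selections nor blank wells reveal the target's assembly state. Could aggregates have been carried over or formed there? A peak near 14 ml is well separated from oligomers in the void volume, and immediate dilution to 63 nM leaves little opportunity for nucleation in five minutes. Once tethered, the molecules cannot readily assemble. Trace aggregates would also have to win two independent selections while soluble aggregates were drawing off their binders. I think that unlikely.

A more realistic way to be wrong is to read monomer binding as monomer exclusivity. Competition favours monomer preference, but an epitope exposed on several forms can survive it, and tenfold binding over blanks does not compare those forms.

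I would conclude that the peptide very probably recognizes monomeric D-amyloid beta 1–42, with a preference over aggregates plausible but unmeasured. Its D-enantiomer should therefore bind the natural L-monomer. To claim selectivity, I would compare the synthetic peptide's binding to monomers, oligomers and fibrils directly.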